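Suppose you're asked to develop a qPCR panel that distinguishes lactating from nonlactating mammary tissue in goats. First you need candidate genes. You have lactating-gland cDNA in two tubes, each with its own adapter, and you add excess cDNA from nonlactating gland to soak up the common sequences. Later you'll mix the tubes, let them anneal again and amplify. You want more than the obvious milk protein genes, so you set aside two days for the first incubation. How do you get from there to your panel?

Those two days will help only if you also speed up the second incubation. Think about what PCR needs here: one strand from each tube, paired, so that both adapters are present. After two days, free strands are so sparse that they barely meet. Does pouring the tubes together concentrate them? It doesn't. You expect a smaller, cleaner library, and you may get an empty lane that extra cycles won't fill.

So crowd them with polyethylene glycol. Run your first 45 hours at 68 °C in 5% PEG. Then mix, without denaturing, and go to 15% by adding one volume of 55% stock to four volumes of sample. Give that a day, dilute, fill in the ends and do your nested suppression PCR.

When does unchanged buffer become risky? Somewhere around 18 hours, but the evidence is slim, so try several times with and without the boost. Take your panel candidates from the library that amplifies consistently and best enriches a lactation-specific control over shared transcripts.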